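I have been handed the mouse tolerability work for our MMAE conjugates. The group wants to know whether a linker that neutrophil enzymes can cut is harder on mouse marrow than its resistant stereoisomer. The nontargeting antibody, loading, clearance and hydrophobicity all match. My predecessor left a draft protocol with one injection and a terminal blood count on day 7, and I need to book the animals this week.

Blood counts soon after an MMAE conjugate seem mostly to report hydrophobicity, whereas injury from cleavage appears late and accumulates. My matched pair could therefore look identical on day 7 even if cleavage matters.

I will book vehicle and both conjugate groups for injections on days 1, 8, 15 and 22. My deciding comparison will be neutrophils and reticulocytes on day 22, before dosing, and day 29, backed by terminal marrow histology. This timing comes from sparse rat evidence, so I must establish a tolerable mouse dose and include early counts to see whether any separation really is delayed.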